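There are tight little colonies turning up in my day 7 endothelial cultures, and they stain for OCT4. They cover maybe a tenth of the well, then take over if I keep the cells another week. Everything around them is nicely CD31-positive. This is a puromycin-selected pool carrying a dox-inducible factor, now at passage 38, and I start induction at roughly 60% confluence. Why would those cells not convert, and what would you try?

Most likely those cells have silenced the inducible factor or rtTA, or never carried a working copy. A pool contains many different integrations, and by passage 38 poor expressers can be well represented. Puromycin resistance doesn't guarantee inducibility, especially if it has its own promoter.

To check, stain for the factor or its tag alongside OCT4 after 24 to 48 hours of dox. Scattered negative patches suggest silencing, trouble confined to colony centres suggests crowding, and cells that express the factor well but still form colonies suggest resistance to differentiation.

I'd work through it in this order:

1. Thaw an early passage and compare it side by side. Reselect with puromycin at your established dose for three to five days before induction, though this only removes cells that have also lost resistance.
2. Start sparser. At 60% confluence, compact colonies may already be protecting their pluripotent centres. Seed single cells at 15,000 to 30,000 per cm² with 10 µM Y-27632 and induce the next day.
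3. Check the induction conditions. Compare 0.5, 1 and 2 µg/mL fresh dox, replaced daily, and move out of pluripotency medium as early as your protocol allows.
4. Test for culture-acquired changes, particularly 20q11.21 gain, which favours survival and can impair differentiation. Use qPCR or a SNP array, since routine karyotyping often misses it, and abandon this stock if it is abnormal.

For the cultures you have now, sort with CD31 or CD144 beads and replate in endothelial medium, adding TRA-1-60 depletion if colonies return. Do it by day 7, before they expand. Measure the OCT4-positive fraction by flow too, because tight colonies covering a tenth of the well can contain far more than a tenth of the cells.

The lasting fix is to derive clones from the early pool, screen about a dozen for uniform induction, and bank the best two or three. If those also silence, remake the line at AAVS1 with CAG-driven rtTA, and recheck inducibility periodically.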